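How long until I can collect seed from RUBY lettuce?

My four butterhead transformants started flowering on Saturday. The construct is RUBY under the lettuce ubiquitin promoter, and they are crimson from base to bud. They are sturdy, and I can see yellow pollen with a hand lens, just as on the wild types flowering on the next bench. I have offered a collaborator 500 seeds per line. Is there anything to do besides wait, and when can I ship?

Start crossing tomorrow morning, and revise that offer. Fully crimson lettuce with your promoter tends to give about 0–50 seeds by selfing. The apparent cause is male sterility, which sturdy growth and yellow pollen do not rule out. Brush freshly opened wild-type heads across your transformants' stigmas daily, mark those heads, and gather them after roughly two weeks. Unmarked heads can self. Expect dozens of seeds per line even so, and count the plump ones before committing to a shipment. If 500 is essential, make new lines with a weaker RUBY cassette.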